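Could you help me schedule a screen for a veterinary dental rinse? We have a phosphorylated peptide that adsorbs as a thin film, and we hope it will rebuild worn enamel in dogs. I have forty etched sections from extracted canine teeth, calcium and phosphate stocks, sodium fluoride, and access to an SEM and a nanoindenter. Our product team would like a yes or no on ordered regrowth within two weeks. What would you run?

Most people would mix a concentrated calcium phosphate bath, add a trace of fluoride and look after three days. That risks a false no. Treated and untreated teeth can both acquire a jumbled crust, probably because precipitation swamps the peptide's influence. Spend your first week on slower growth in artificial saliva.

On day one, note the saliva's composition and incubate it alone at 37 °C. Follow extinction at 405 nm, reading frequently at first, and look for sediment. If it precipitates within 24 hours, lower the pH or mineral concentrations and repeat.

Next, start three groups: your peptide, its unphosphorylated counterpart and no coating. Supply fresh saliva each morning and remove sections after three and six days. The controls should gain little mineral. If everything is crusted, revisit the medium.

In week two, inspect fractured edges for oriented crystals joined to the enamel. Indent the surfaces and divide the hardness regained by the hardness lost to etching.

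Six days is borrowed from limited laboratory evidence and may not suit dog enamel, so keep spare sections incubating.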